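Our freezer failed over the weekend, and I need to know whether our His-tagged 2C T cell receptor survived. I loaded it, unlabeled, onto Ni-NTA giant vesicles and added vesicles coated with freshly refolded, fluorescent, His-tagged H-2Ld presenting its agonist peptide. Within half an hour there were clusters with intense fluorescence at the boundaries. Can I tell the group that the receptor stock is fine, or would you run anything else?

You could end up approving a dead stock. Unlike many His-anchored proteins, refolded fluorescent class I peptide-MHC can cluster vesicles and brighten their boundaries without any receptor.

Set up H-2Ld vesicles by themselves, loaded exactly as before. Using background-subtracted means, divide each boundary's intensity by the two free membranes' intensities added together. Anything consistently above 1 is enrichment that needs no 2C. Once you have that baseline, repeat your mixture with lipid-dyed 2C vesicles. Judge the stock only on boundaries between a 2C vesicle and an H-2Ld vesicle, tallying Ld–Ld boundaries separately.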